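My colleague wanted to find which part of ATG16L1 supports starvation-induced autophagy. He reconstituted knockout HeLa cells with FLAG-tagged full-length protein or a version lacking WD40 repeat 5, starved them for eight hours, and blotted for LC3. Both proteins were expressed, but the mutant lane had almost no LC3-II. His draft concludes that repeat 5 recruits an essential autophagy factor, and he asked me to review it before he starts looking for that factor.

The blot cannot support that conclusion, because deleting any repeat would be expected to give the same result. All seven close into one propeller, and a broken propeller does more harm than an absent one. It can even prevent FIP200 from binding a site that is still present.

He should add a whole-domain deletion and compare stable, expression-matched lines with knockout and parental cells. At 0, 1, 3, 6 and 12 hours of starvation, he should subtract loading-normalized LC3-II without bafilomycin from that with it. If losing repeat 5 is worse than losing all seven, interference from the remnant is the leading explanation. Co-immunoprecipitating FIP200, WIPI2 and ATG5 before and after starvation will test for faulty recruitment.

The new control may have defects too. It could respond hours late yet look healthy at his eight-hour endpoint, and poor basal turnover would need a separate azidohomoalanine pulse-chase in untreated cells. The evidence is limited, and some laboratories find whole-domain removal nearly harmless, so he must check this in his own lines.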